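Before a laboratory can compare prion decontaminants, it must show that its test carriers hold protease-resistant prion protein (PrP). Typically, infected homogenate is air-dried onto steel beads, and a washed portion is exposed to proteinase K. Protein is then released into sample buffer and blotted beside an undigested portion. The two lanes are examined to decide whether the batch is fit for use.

Resistant PrP digested on steel can give weaker bands at unchanged positions. Requiring the 6–8 kDa drop seen in homogenate may therefore reject a properly contaminated batch. Instead, process uninfected beads identically, and confirm that both sets show ample PrP before digestion. Accept the batch if signal at either position persists on infected beads while vanishing from uninfected ones, titrating the enzyme if those fail to clear. Free homogenates should behave conventionally, with uninfected material disappearing and infected material shifting. The pattern has limited documentation, so establish it locally with these controls.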